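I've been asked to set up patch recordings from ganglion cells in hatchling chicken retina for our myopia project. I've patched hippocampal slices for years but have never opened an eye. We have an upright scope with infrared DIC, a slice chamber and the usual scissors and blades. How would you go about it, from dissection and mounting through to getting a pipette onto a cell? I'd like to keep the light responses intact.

I'd use a flat mount, ganglion cells up. Your slice skills will transfer, and the new hurdles are the inner limiting membrane and spreading depression, to which chick retina is very prone. Add fine forceps, spring scissors and a dissecting scope with infrared viewers, and practise in the light first.

1. Dark adapt the chick for about an hour, then work under infrared, since chicks see red well. Use carbogenated, bicarbonate-buffered Ames' medium, with magnesium raised to about 5 to 10 mM for dissection only.
2. After approved euthanasia, mark the dorsal eye and enucleate. Pierce with a blade, cut around the equator behind the bony ring, and lift off the front.
3. Submerge the eyecup at room temperature and remove the vitreous without tugging the retina.
4. Cut 3 to 4 mm pieces with single clean strokes, avoiding the pecten. Sketch their location and orientation, since myopic changes vary regionally. Discard pieces crossed by a milky wave, which is spreading depression.
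5. Ease the retina off the pigment epithelium, which would block your DIC. Trim it to a smooth, rounded outline without notches or relief slits, since corners tend to start waves even in high magnesium. Leave out any area that has folded, even if that makes the piece smaller. Mount it photoreceptors down on filter membrane with a 2 mm window (less for a small piece), under a harp.
6. Perfuse normal Ames' at 4 to 6 mL/min and 33 to 36 °C, allowing 30 minutes to recover. Dim your monitors and keep the infrared low.
7. Using an empty pipette, tear a small hole in the limiting membrane and clear the Müller endfeet, working between axon bundles.
8. Approach with a fresh 5 to 7 MΩ pipette, positive pressure and your usual potassium gluconate internal. Include dye to confirm an axon, because displaced amacrine cells share this layer.

Check flash responses in loose patch before going whole cell, and stay with loose patch if you only need spikes. If the membrane defeats you, try brief, dilute collagenase and hyaluronidase. If peeling abolishes responses, leave the epithelium on and use oblique infrared from above.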